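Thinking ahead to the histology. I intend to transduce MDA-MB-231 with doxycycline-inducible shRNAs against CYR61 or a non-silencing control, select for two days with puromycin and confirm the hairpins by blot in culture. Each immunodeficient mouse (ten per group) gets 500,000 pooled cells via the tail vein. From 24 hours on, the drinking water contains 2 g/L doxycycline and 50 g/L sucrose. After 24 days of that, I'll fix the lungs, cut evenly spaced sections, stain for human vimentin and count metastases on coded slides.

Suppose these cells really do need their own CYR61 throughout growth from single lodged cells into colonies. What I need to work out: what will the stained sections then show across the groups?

Inducible hairpins are validated in dishes, where every cell sees doxycycline, so the first question is whether lung deposits get comparable exposure. Delivery would have to fail for long stretches to hide a continuous requirement. That is unlikely with 2 g/L in sweetened water, a standard dose, and small deposits beside capillaries, provided you refresh the bottles every few days and the mice drink. Knockdown will take roughly two to four days, allowing a division or two but covering most of the growth period.

A blot also averages a population, whereas each colony grows from one or a few cells. Your briefly selected pool will contain some poor silencers, which can still form colonies. To erase the difference, though, they would have to make up most of the founders, which a strong knockdown on the blot argues against. If a fifth escaped, for illustration, you would get roughly a fifth as many full-sized colonies.

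Finally, human vimentin staining reveals even single stalled cells, so scoring every positive speck as a metastasis would understate the effect. Set a minimum colony size and record single cells and tiny clusters separately.

You should see clearly fewer and generally smaller metastases in the CYR61-silenced group, with much less vimentin-positive area, against numerous established colonies in the doxycycline-treated controls. Expect the silenced lungs to retain scattered cells, small clusters and a few larger colonies that probably still express CYR61. Because induction begins after lodging, the difference would support a requirement during subsequent survival and outgrowth.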